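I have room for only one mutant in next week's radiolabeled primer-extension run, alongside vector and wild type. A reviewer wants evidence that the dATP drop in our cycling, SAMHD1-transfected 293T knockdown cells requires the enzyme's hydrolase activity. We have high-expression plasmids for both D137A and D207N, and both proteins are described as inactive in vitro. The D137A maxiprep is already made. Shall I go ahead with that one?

Prepare D207N instead. It disables the catalytic site, so it directly answers the reviewer. D137A impairs activation, and mutants of that kind can work partially in overexpressing cells however dead they seem in a tube. Its likely result is a dATP level between vector and wild type, which could wrongly suggest that part of the drop needs no hydrolysis.

Match D207N expression to wild type, use independent transfections, and confirm that dATP stays near vector. Not every lab sees partial activity from D137A, so check it beside D207N when you have space.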